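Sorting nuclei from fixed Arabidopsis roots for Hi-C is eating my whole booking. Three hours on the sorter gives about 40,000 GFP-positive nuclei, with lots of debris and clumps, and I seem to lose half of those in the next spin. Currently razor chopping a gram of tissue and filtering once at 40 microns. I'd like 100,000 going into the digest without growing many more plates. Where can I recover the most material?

Start with the spin after sorting, since fixing it could nearly double your yield. Collect into BSA-coated low-binding tubes containing buffer with about 0.1% Triton X-100. Spin at 1,000 to 1,500 g for 10 to 15 minutes in a cold swinging-bucket rotor, leave 20 to 30 µl behind, and digest in that tube.

You will still need about 120,000 sorted nuclei, so improve the prep too:

- Chop small portions in cold buffer, then rechop and rinse what stays on the filter, because fixed roots release nuclei poorly.
- Filter at 70 and then 30 or 20 microns just before sorting, with 0.5 to 1% BSA to limit clumping.
- Add DAPI and trigger on its fluorescence so that the sorter ignores most debris, then gate singlets and GFP. If aborts remain high, try a Percoll or sucrose cushion. If the event rate is low, concentrate the sample.

Count DAPI-stained nuclei before and after the spin once, since sorter counts can overstate what reaches the tube. If they are already missing, have the drop delay and stream alignment checked.

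If you still fall short, snap-freeze sorted nuclei in glycerol-containing storage buffer and pool two or three sessions per replicate.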